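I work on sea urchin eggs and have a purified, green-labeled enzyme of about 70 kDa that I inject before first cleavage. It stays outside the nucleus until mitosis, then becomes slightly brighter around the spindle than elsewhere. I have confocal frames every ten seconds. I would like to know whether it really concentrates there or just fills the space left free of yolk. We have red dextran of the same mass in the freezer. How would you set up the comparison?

Choose the reference by its chemistry first, starting with polyethylene glycol (PEG). In C. elegans embryos, dextran gathers around the spindle after envelope breakdown, while PEG and free fluorescent proteins do not. Its brightness therefore cannot be assumed to measure yolk-free space. Any extra f-fold accumulation would make your answer f-fold too small.

The evidence is narrow and the mechanism unknown, so check this in urchins, whose mitosis is more open.

1. Image nonreactive rhodamine-PEG, your dextran and free GFP in separate eggs. PEG is bulky for its mass, making 20–40 kDa a reasonable first guess.
2. Look for PEG to stay outside intact nuclei, then plateau near cytoplasmic intensity and agree with GFP. If it clearly exceeds GFP, try another dye or polymer.
3. Coinject the accepted tracer and enzyme. For each color, calculate N = spindle mean/concurrent cytoplasmic mean, excluding centrosomes.
4. At the tracer plateau, calculate E = N_enzyme/N_tracer and report it beside N. Investigate any large correction.

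An E above one supports concentration beyond passive filling, without proving that the enzyme binds anything specific.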